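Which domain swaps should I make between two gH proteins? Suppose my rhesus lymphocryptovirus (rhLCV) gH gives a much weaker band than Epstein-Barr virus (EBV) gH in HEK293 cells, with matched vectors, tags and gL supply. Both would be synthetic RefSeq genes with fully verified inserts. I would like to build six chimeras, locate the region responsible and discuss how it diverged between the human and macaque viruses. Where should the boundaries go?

Hold off on boundaries until you have checked the rhesus parent. Your chimeras could map a difference between two records of one strain, and you would then be writing an evolutionary explanation for it.

The gH in RefSeq NC_006146.1 is not identical to that in PX501811, an infectious bacterial artificial chromosome clone of the same LCL 8664 strain. Near codon 614, RefSeq is three base pairs longer, and five different residues stand where the clone has four, among them a cysteine. Your insert verification would miss this, because the design contains it too. The RefSeq version reportedly expresses much worse than the clone's from mammalian constructs. This stretch is the most plausible reason, though that has yet to be demonstrated, and the origin of the extra bases is unresolved.

I would proceed in this order.

1. Translate your rhLCV insert and align it with PX501811 gH. Read the region around 614 yourself, as the identity score will look excellent either way.

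2. If you haven't ordered yet, order the PX501811 version. If you already hold the RefSeq version, change just that stretch to match the clone and sequence the product.

3. Express the edited plasmid beside the original, with the same vector, tag and amount of gL plasmid. Include EBV gH, repeat with independent transfections and keep the blots unsaturated.

4. Compare the two rhLCV lanes first. An improvement implicates the stretch in your system. If both are faint, check delivery, gL and detection.

5. Now compare the PX501811 version with EBV. Their relative expression is an open question, so a gap may remain, and it would not by itself prove a species difference.

If no reproducible gap remains, drop the chimeras. If one does, put the junctions at conserved positions between structural domains and use PX501811 gH as the rhesus parent throughout.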